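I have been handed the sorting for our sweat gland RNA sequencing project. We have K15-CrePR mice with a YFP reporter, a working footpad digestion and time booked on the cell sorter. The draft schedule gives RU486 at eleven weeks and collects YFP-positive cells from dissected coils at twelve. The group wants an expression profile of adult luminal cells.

That schedule would put myoepithelial cells in my tube. K15 seems to broaden with age, and even two days of adult dosing marks both layers. I will instead induce daily on postnatal days 5–9 and wait until twelve weeks to sort. Other labs report mixed results, so I will check K8 and smooth muscle actin staining at day 22 and at sorting age, alongside vehicle and adult-induced YFP mice. I need clear luminal labeling above background, with myoepithelial cells making up almost none of the labeled coil cells.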